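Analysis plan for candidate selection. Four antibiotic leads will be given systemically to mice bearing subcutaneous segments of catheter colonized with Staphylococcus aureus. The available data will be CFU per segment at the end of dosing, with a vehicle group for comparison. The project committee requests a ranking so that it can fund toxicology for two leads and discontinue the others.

The segments are tubes, and intact tubes may conceal activity, so a useful lead could be discontinued. Vancomycin can fail in them yet reduce counts on split segments, though splitting is not the proven cause. Ranking will therefore follow a repeated pilot in which each mouse carries intact segments and segments split lengthwise before inoculation, placed lumen down. For each lead and form, we will calculate vehicle minus treated mean log10 CFU from per-mouse averages. Leads inactive on both will undergo dose, susceptibility and tolerance checks. We will rank on intact segments if responses are similar, and on split segments, as activity against tissue-exposed biofilm, if those respond clearly better.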